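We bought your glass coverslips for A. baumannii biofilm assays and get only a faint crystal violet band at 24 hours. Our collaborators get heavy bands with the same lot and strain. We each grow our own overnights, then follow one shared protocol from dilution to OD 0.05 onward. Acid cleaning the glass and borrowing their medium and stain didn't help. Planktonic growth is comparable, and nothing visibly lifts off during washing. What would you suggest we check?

Compare how the two labs grow their overnights first, especially whether they are shaken or static. That step falls outside your shared protocol, and static A. baumannii starters can give much heavier bands at 24 hours than shaken ones diluted to the same OD, probably because quorum sensing signals build up and prime cells to attach. The glass is an unlikely cause, since the same lot works for your collaborators.

I would check these in order:

1. Match their starter culture, including shaking, vessel, volume, temperature and age. Also compare shaken and static starters from one plate, three of each, grown for about 24 hours at 37°C. Vortex any surface film into the static cultures only at harvest. Dilute all straight to OD 0.05 and run three coverslips each. If static gives the heavier band, add it to your shared protocol.

2. Grow their stock beside yours. Stocks with the same strain name can diverge, and opaque and translucent colony variants can differ in biofilm formation. If only theirs works, freeze fresh aliquots of it.

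3. Compare the actual incubation conditions. Temperature, light and evaporation all affect the band, so measure the shelf temperature and keep plates dark and humidified, with the liquid line partway up the glass.

If it is still unclear, exchange overnights and run both in both labs on the same day. Weak staining that follows the culture points to the stock or its preparation, while weak staining that stays in your lab points to incubation or handling. If you still need more biomass with a static starter, try 30°C for 48 hours.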